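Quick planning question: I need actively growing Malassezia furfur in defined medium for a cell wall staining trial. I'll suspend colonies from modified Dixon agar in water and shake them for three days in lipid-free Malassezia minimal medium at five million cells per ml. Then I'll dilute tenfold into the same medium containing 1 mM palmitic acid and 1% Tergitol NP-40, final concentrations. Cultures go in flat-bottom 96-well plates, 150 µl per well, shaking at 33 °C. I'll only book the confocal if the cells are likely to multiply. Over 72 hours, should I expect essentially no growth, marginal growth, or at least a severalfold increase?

We're relying on a yeast that cannot make its own fatty acids, so nearly all new membrane has to come from the palmitate. At 1 mM we supply about 260 µg per ml, while our starting half a million cells per ml amount to perhaps 5 to 10 µg of dry mass. Even with a lipid-rich envelope and incomplete uptake, that covers several doublings.

What we're taking on trust is that one saturated fatty acid is enough. If the wells stayed flat, the best explanation would be that starvation had drained the unsaturated lipids carried over from Dixon agar, leaving cells to build membranes too rigid to function. Tergitol couldn't rescue them because, unlike Tween, it has no fatty acyl ester to hydrolyze. That would be a serious argument for some of the more fastidious Malassezia species. However, M. furfur can elongate palmitate and has a delta-9 desaturase, giving it a route to oleate, and shaken 150 µl cultures should supply the oxygen that reaction needs. An atypical isolate could struggle, but we have no reason to assume we have one.

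We should also ask whether the palmitate will reach living cells. It is barely soluble at 33 °C, but 1% Tergitol is roughly a fivefold molar excess and well above its critical micelle concentration, so it should keep replenishing what the cells consume, even if some precipitates. This species generally tolerates nonionic detergents well. Three days without lipid could cost us some viability and add a lag, although losing a whole day would still leave time for two or three doublings. Evaporation is unlikely to erase a difference that large.

We should expect at least a severalfold increase over 72 hours, probably after an initial lag. I'm fairly confident, though less sure of the final yield than of the cells multiplying. Let's keep the protocol as planned and book the confocal.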